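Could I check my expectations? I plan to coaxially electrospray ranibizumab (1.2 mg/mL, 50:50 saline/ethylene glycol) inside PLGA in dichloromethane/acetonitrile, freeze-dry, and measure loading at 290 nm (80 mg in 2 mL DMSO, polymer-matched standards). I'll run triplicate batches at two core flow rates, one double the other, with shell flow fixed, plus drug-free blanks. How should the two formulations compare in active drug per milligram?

If this comparison misled you despite clean blanks and good standards, the likeliest blind spot would be that absorbance at 290 nm counts aromatic residues whether or not the Fab still binds VEGF. Freezing and drying could damage some protein without changing that reading. However, both formulations have the same core composition and drying cycle, so similar fractional losses should cancel. To erase a twofold advantage, the high-flow particles would need to retain only half the active fraction of the others. That is unlikely for a fairly robust Fab, and a larger core should, if anything, reduce solvent contact per molecule.

The other thing to consider is what makes up each milligram. Doubling core flow doubles the protein supplied per unit of PLGA, but it also thins the shell and doubles the ethylene glycol, which dries off slowly. Poorer encapsulation or retained glycol would shrink the advantage. Erasing it would take something like halved encapsulation or doubled powder mass, which I wouldn't expect with a stable jet and a dry, free-flowing product. Drying to constant weight is worthwhile.

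I would expect the higher core flow to give more active drug per milligram, approaching twice as much and probably somewhat less. Your absorbance ratio should be a reasonable guide to that comparison. Report the measured values as total protein loading, and if you need absolute active content, measure VEGF binding in an aqueous eluate, since the DMSO extraction will itself denature the protein.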